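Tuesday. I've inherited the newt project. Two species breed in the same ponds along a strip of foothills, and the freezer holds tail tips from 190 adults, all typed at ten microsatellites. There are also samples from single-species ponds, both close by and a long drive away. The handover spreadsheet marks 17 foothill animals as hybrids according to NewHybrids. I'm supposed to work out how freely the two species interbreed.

First I need to know how many hybrids this analysis would report if there were none. I'll simulate parentals, F1s, F2s and backcrosses from the single-species ponds, use the original settings, and take f as the share of parentals called hybrids. Then I'll set 17 against 190 × f, allowing for uncertainty.

Ten loci can give an f near a tenth, likely because the species independently evolve alleles of equal length. That would mean about 19 imaginary hybrids, so simply reporting 17/190 could invent the whole phenomenon. The tenth is only a loosely supported guide, which is why I need my own value.

Next I'll see whether the same newts stay flagged when I drop the references, analyze subsets, and switch to Structure at K = 2. Labels that move between reruns lose my trust. Structure's silence leaves a case open, as it misses real hybrids too.

I'll also budget for thousands of SNPs on suspects and references, looking for mixed ancestry and intermediate positions on the axis separating the species. For now, all 17 are putative and tell me nothing about leaky isolation.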